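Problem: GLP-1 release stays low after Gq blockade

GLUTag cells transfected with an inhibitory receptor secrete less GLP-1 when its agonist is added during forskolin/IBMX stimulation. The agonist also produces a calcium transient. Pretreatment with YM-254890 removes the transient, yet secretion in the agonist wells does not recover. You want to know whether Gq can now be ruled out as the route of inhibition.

Repeat the assay using 300 nM phorbol 12-myristate 13-acetate (PMA) as the stimulus. YM-254890 has its own inhibitory action on forskolin/IBMX-induced release in these cells, so it can relieve the receptor's inhibition and still leave secretion low. PMA-induced release escapes this action. Diluting YM is no cure, since the suppression persists at 100 nM. Its mechanism is unknown.

Include unstimulated, PMA and PMA-plus-agonist conditions for transfected and control cells, each with vehicle or YM. Read the PMA-only values first, and continue only if YM has left them intact. Next, calculate 100 × (secretion with PMA and agonist / secretion with PMA − 1) separately for vehicle and YM. A negative value that moves toward zero with YM implicates Gq. One that stays put despite verified calcium blockade argues against it.

Inhibition may be modest on PMA, and constitutive inhibition may vanish. If there is nothing left to rescue, try 50 mM KCl, which is largely spared but less well tested. Seek genetic confirmation for any effect visible only with forskolin/IBMX.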